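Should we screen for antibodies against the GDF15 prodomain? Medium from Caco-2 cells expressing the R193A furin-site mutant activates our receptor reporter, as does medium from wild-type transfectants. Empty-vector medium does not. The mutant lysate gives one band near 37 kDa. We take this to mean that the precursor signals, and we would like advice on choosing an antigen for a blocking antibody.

Hold the antigen order until you know what is in that medium. R193A resists processing in SW480, but Caco-2 still makes mature-sized GDF15 from it, which could explain your reporter signal. Your lysate cannot settle this, because even wild type appears almost entirely as precursor there.

Blot reduced conditioned medium from empty-vector, wild-type and mutant cultures of both lines, detecting a C-terminal tag. Quantify the bands near 12–15 and 35–40 kDa. Divide the small band's signal by their sum, and compare constructs within each line.

Also scan the full precursor for two arginines separated by two residues. You will find a candidate at 209–212, where cleavage would give a product under 2 kDa smaller than normal mature protein. That explanation is untested. You could check it with a double mutant, provided it is still secreted, or by identifying the product's N-terminus.

Then repeat the reporter assay using a line or construct that yields negligible mature protein. Until then, these data do not justify choosing the precursor as your target.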